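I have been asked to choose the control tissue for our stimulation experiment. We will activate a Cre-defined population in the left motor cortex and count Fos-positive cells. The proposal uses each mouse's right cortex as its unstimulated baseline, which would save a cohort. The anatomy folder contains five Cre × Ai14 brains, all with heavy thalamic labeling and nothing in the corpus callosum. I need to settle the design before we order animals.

A quick approval could give us a baseline that receives direct input from the stimulated cells, distorting every left-minus-right difference. The design assumes that these cells do not cross, and the folder cannot establish that. Ai14 can reveal massed thalamic fibers while leaving fine, dispersed ones undetectable. Any branches arriving on the right would also be lost among that side's own red axons. Five brains simply repeat the same blind spot.

What I need most is a bright label that starts only on the left. I will inject Cre-dependent AAV2-CAG-Flex-ArchT-GFP, beginning at 200 nL, and allow three to four weeks for the membrane-bound green label to build up. I will include large injections and read each outcome against its spread, because a blank after a tiny injection would not reassure me. Across animals, I will cover the motor site and the neighboring areas we might stimulate.

Next I will examine serial sections through the callosum and right cortex, starting opposite the injection, exactly where we meant to take our baseline. Green branches there count even if I never catch an axon at the midline. To attribute them to our cells, I must confirm that the green somata are red too, and lie only in the correct layer on the left.

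If branches appear, that baseline is out. If none do, I will document the areas and injection sizes, and seek single-axon reconstructions with biotinylated dextran amine before claiming absence. Evidence on how often reporters miss pathways is thin, so I cannot predict the answer for our line.

Today I will reply that the reporter showed no callosal axons but does not exclude contralateral input. I will also budget for separate sham-stimulated mice, since activity could reach the right side indirectly whatever the tracing shows.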